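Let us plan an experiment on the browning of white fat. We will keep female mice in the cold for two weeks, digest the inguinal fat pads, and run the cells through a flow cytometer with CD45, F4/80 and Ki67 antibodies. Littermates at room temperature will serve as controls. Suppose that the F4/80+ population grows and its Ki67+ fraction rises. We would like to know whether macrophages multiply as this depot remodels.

A myeloid specialist would notice that F4/80 is the only thing in this panel calling a cell a macrophage. Here is why that matters. In interscapular brown fat of young adult male C57BL/6J mice, after four days at 6 °C, new macrophages accumulate while immune proliferation transcripts lie mostly in dendritic cells. One expanding subset, the monocyte-derived dendritic cells, expresses Adgre1, the gene for F4/80. The cells that become abundant need not be the ones dividing, even when they share a marker.

That pattern isn't established for inguinal fat, for females or at two weeks. So we don't assume that dendritic cells are responsible here. We find out which cells are cycling.

First, give the cells a fuller identity. Single-cell RNA sequencing will do this. Look for Cd209a in monocyte-derived dendritic cells, and for high Irf8 with Naaa in type 1 dendritic cells. Set these apart from resident macrophages, with Folr2 and Mrc1, and lipid-handling macrophages, with Trem2 and Gpnmb. Now lay Adgre1, Birc5 and Mki67 over the map. The cycling belongs to whichever clusters carry the last two.

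Second, on the cytometer, measure the Ki67+ fraction twice in each sample, once in the whole F4/80+ gate and once in its macrophage subset. You can try CD64+ MerTK+ CD209a− for that subset, as a starting point to adjust for your tissue. If the subset labels much less, other cells are inflating the pooled value. An isotype control cannot do this job, since it cannot reveal an antibody correctly binding a cell you didn't intend.

Third, if you keep the original panel, report the counts and the cycling as those of "F4/80+ myeloid cells", and do not use that cycling to explain macrophage expansion. Our question is specifically about macrophages, so we extend the identification before the mice go into the cold.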